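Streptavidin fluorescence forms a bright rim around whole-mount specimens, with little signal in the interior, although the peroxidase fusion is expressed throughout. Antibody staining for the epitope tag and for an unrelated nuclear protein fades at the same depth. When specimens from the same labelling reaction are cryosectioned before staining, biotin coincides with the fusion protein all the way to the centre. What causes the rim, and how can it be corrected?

The rim comes from poor penetration of the staining reagents. An unrelated antibody fades at the same depth, and the cryosections show that biotinylation reached the centre, so the labelling reaction needs no change.

Insufficient permeabilisation or incubation time is likeliest. Try 0.5 to 1% Triton X-100 overnight, then stain for two to four days at 4 °C with rocking, keeping detergent present and washing for a day afterwards. Use a generous volume, since abundant biotin near the surface can consume streptavidin before it travels inward. If the boundary stays sharp, raise the streptavidin concentration.

Excessive fixation or an outer barrier can also restrict entry. Use the shortest formaldehyde fixation that preserves morphology, and remove or nick any cuticle or sheath. To find the obstacle, bisect a fixed specimen before staining. Deep staining from the cut face points to a surface barrier, whereas an equally shallow rim points to slow diffusion through the tissue.

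If you have only seen the rim in confocal stacks, also cut open an already stained specimen. A bright centre means the loss is optical and calls for clearing or refractive index matching. For quantifying labelling across the full depth, your cryosections remain the dependable option.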